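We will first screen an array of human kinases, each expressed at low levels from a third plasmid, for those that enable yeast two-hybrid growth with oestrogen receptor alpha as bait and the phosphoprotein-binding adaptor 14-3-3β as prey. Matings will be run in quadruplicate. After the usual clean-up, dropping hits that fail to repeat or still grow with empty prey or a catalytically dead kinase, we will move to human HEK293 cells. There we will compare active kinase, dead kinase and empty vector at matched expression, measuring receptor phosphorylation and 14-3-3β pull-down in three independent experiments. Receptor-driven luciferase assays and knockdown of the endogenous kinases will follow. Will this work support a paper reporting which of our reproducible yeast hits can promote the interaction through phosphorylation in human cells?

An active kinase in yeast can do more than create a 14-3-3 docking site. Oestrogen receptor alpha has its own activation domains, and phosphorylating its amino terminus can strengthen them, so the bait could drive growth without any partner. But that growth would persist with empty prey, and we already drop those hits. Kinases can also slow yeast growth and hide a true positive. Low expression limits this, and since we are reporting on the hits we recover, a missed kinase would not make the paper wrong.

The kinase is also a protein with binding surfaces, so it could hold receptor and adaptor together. Its dead version would probably do that too, and our clean-up would remove it. But would we then know that it cannot also work through phosphorylation? Nothing stops one protein from doing both, and a kinase that holds the receptor is well placed to modify it. Growth is close to a threshold readout, so if bridging alone switches on the reporter, losing catalysis could change nothing visible. Growth with the dead mutant therefore shows only that activity is unnecessary in yeast. We would be discarding reproducible hits without answering the very question our paper asks about them.

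So the work will not fully support that paper as planned. We should still drop irreproducible and prey-independent hits, but take all the others into HEK293 cells, recording those whose dead mutant grows as undetermined. A kinase qualifies if its active form raises both receptor phosphorylation and pull-down above dead kinase and empty vector. We can be confident that the filter leaves this gap, although we cannot predict how many hits fall into it.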